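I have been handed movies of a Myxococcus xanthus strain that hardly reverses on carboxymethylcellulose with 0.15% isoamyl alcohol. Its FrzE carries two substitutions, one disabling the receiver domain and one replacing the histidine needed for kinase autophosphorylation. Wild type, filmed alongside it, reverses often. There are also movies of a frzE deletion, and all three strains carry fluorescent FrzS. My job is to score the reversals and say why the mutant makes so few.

A receiver mutant that stops reversing at a high dose makes me pause. The receiver is a brake, and losing it under strong stimulation can shut switching down, apparently through excess signal. If this strain had a working kinase, I would titrate the alcohol and delete the amplifier FrzZ to look for rescue.

But the autophosphorylation histidine is gone too. This FrzE cannot generate the signal, so there can be no excess of it. The ordinary reading holds: the cells rarely reverse because their kinase is inactive. I have no reason to build a rescue strain.

I will score the movies as usual, using cells imaged about every 15 seconds for at least 10 minutes. A direction change counts only if FrzS switches poles, since stick-slip movements would inflate such a low rate. For each strain, I will divide verified reversals by tracked time, then compare the mutant with wild type and the deletion. I will describe the defect as a loss of kinase function and draw no conclusion about the receiver from this strain.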